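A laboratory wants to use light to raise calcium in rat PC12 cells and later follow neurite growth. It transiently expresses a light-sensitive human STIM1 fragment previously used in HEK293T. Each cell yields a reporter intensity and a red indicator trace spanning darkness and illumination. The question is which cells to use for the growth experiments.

Start with what produces each measurement. Reporter intensity B tracks actuator abundance, but calcium enters through Orai, which the cell supplies. Raising B therefore adds actuator without adding channels.

That alone suggests saturation. However, surplus actuator might hinder scarce channels, or dark activity might inactivate them. Both mechanisms are untested, but either would bend the curve downward.

Next, the measured response is R = (F − F0)/F0, with F read near 100 seconds and F0 before illumination. Any leak that raises F0 also lowers R.

It follows that R need not increase with B, so choosing the brightest cells is unjustified. A decline can occur in a β-cell line although HEK293T responds almost uniformly, and it remains unestablished for PC12.

Hence, plot both R and F0 against B across all expressing cells, silent ones included, and test the correlations two-sided. If R falls, use lower expression or encode human Orai1 on the same transcript. Channel supply then scales with actuator supply, and R should become largely independent of B. Confirm this at high B.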